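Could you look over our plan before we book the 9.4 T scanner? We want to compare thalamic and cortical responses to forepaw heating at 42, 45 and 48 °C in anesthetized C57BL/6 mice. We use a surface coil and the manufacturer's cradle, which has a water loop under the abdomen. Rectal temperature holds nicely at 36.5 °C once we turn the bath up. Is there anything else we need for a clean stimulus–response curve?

Put a probe between the abdomen and the cradle, right over the water loop, before collecting any functional data. That skin may be hotter than two of your three stimuli. With floor heating alone, be prepared for 44–47 °C there and only about 35 °C on the back.

Turning up the bath holds the core steady by forcing the whole heat deficit through a small contact. The cooler the bore and the smaller the contact, the hotter it must get. Since heat nociceptors become active at around 40–42 °C, your baseline could already include noxious stimulation.

Set aside one session for the following work.

1. Check thin fiber-optic probes against a known temperature both outside and inside the magnet. At your field strength, some underread by nearly 5 °C, enough to make a noxious contact look harmless.
2. Position a mouse in the bore with the coil fitted, and wait for a stable rectal reading. Record the interface at the loop, mid-trunk and front, along with back, scalp and air. Report them individually, because the cool front would pull an average down.
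3. Reduce heat loss if any contact is above about 39 °C. Merely lowering the bath would chill the mouse. The best arrangement suspends it on a grid in a chamber whose floor and shell are heated independently, keeping the air near 36 °C. A heated coil shield helps, but can still leave a spot around 40 °C.
4. Verify that rectal, dorsal and ventral temperatures all remain within about 0.5 °C of your target.
5. Measure all three stimuli at the paw and compare them with the trunk readings. Your 48 °C setting might deliver nearer 46 °C.

The temperatures I quote rest on limited evidence, and receptors may be cooler than the interface, so rely on your own readings. Background noxious heat could suppress paw responses through diffuse noxious inhibitory control, but nobody should promise you larger fMRI signals from even warming. To find out, scan under both conditions.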